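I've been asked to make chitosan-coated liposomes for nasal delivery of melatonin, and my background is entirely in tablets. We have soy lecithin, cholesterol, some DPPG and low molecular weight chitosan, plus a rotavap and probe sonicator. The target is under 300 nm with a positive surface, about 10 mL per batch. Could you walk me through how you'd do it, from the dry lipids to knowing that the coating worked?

I'd make negatively charged liposomes by film hydration, then mix them into chitosan, which binds by charge. For 10 mL:

- Stir chitosan overnight at 2 mg/mL in 0.5% acetic acid, adjust to pH 5 and filter.
- Dissolve 80 mg lecithin, 10 mg cholesterol, 10 mg DPPG and 5 mg melatonin in 2:1 chloroform/methanol. Protect melatonin from light throughout.
- Rotavap at 40 °C to a thin film, then leave under vacuum for at least two hours.
- Swirl with 5 mL of 10 mM acetate buffer, pH 5, at 45 °C for 30 minutes.
- Sonicate in a cool bath at about 30% amplitude, pulsing for five minutes, aiming for 100 to 150 nm. Spin briefly to remove probe debris and save a little for comparison.
- Inject quickly into 5 mL of briskly stirred chitosan and stir for an hour. Slow addition may let coated, positive vesicles stick to negative ones arriving later. The benefit is uncertain with chitosan, so compare sizes with a dripped batch.

You'll need access to a light scattering instrument with zeta measurement. Coating has worked when zeta flips from negative to around +30 mV, with modest growth and a polydispersity index below 0.3. Dilute in the acetate buffer, because chitosan loses its charge near neutral pH.

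Clumping with low zeta usually means too little chitosan, so double it. If particles are positive but oversized, halve the lipid concentration, then try both less and more chitosan, since excess can also increase size. Expect considerable free melatonin, which you can measure by centrifugal ultrafiltration, and refrigerate without freezing.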